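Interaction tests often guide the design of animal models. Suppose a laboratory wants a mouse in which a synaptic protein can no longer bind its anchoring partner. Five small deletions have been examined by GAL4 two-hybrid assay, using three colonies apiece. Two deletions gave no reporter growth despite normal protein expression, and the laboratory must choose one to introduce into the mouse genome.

Most people would take the smaller negative deletion. Yet it may still bind, because real interactions sometimes activate only 5–20% of colonies, and three colonies then miss at least half the time. How often this occurs is unknown, so measure the wild-type fraction first. Then patch 100 colonies individually, without pooling, for each deletion and both empty-vector controls. Reject any deletion whose responding fraction reproducibly exceeds background by Fisher's exact test, even if most patches fail. Zero in 100 limits the fraction to roughly 3%. Check that candidate by pull-down before making the mouse.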